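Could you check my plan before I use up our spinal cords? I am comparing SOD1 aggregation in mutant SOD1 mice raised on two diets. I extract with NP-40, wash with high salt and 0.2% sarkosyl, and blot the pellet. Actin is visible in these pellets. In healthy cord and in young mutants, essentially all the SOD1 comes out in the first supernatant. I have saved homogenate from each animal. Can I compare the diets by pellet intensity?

Yes, your extraction suits this question. Pellets like yours mislead when the target normally binds something large, such as F-actin, and sediments with it. A decline in that functional pool can then hide a rise in aggregates, and you need washes strong enough to remove the partner. Your SOD1, however, is soluble in healthy cord and in young mutants. It has no appreciable normal pool in the pellet, so the actin there does not affect your interpretation.

Go ahead with equal amounts of tissue from age-matched animals, and include both diets in every extraction batch. Carry a healthy cord and a cord known to contain aggregates through the same procedure. Blot the homogenates and pellets under coded labels, keeping exposures within the linear range. Divide each pellet signal by its total SOD1 signal, after correcting for the share of each fraction loaded, and compare diets with one value per mouse.

You can read a lower ratio as less detergent-insoluble, aggregated SOD1. Keep your current washes, since harsher ones could discard some of the aggregates you want to measure.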